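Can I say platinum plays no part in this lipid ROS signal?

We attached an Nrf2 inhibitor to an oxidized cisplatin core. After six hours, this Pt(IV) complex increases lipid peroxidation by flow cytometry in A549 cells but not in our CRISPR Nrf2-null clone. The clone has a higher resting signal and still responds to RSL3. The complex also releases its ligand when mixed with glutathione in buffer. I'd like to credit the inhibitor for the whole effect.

Your data would look the same if the clone barely activated the complex. Losing Nrf2 can restrict cystine supply, which can both raise resting peroxidation and slow Pt(IV) reduction. RSL3 rules out a ceiling and nothing more.

Run free cisplatin, free ligand and their combination beside the complex and vehicle, at matched doses in both lines. Cisplatin needs no reduction, so a clone that responds to it but not to the complex may have an uptake or activation defect.

To settle it, collect both lines at, say, 3, 6 and 24 hours. Use total cellular platinum for uptake, and DNA-bound platinum divided by that total for release. A lower fraction at similar uptake indicates impaired activation. Similar values for both support Nrf2 dependence, though the ligand could still be sensitizing cells to platinum.

Your buffer test doesn't identify the reductant inside cells, where protein cysteines may dominate, so measuring the clone's glutathione is no shortcut. Reports vary between labs, which is why you should verify this for your own complex.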